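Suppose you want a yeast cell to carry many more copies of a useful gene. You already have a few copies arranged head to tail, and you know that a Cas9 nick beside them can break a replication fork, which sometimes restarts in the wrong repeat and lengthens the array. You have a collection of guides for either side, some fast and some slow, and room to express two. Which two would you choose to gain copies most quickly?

Most people pick the fastest on each side, expecting the rates to add. Yet two strong nicks can fall short of their sum, and sometimes they produce no expansion. Perhaps breaking both ends together prevents useful repair, although nobody has proved that.

Choose one strong guide and a moderate partner, with around a third to half its solo rate. Such a pair can give roughly two to three times the summed rates. Try a weak partner too, because even a guide that looks useless alone can multiply the strong one's effect.

When I say strong, I mean measured at its actual position in your finished construct. Guide-scoring software will not tell you that, and moving a target can change it.

So run each guide alone, each pair, and a no-guide control, at least in triplicate. Calculate copies gained per generation. Dividing the pair's rate by the summed solo rates gives synergy, but choose by absolute gain, since tiny denominators flatter a pair. Do run this comparison, because the advice rests on few pairs in two yeast arrays.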